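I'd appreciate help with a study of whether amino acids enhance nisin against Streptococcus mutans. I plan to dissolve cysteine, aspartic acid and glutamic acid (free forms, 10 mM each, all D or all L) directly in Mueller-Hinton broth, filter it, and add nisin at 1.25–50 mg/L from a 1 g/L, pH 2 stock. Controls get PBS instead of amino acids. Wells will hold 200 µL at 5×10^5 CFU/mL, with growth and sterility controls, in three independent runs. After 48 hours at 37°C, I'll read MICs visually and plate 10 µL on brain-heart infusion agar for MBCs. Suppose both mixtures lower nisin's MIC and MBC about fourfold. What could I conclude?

I first want to know what these additions do to the broth. Free aspartic and glutamic acids have side-chain pKa values near 4, so together they release about 20 mM of acid into a neutral medium. Mueller-Hinton broth is only weakly buffered, mostly by its peptides and amino acids. My rough estimate is that the pH would fall from 7.3 to around 5, possibly lower, while the PBS controls stay near neutral. The nisin stock worries me much less, since even the top dose is a twentyfold dilution, adding roughly 0.5 mM acid to both arms.

Could that gap produce a fourfold shift? I think it easily could. Nisin is more soluble and stable in acid, which matters over 48 hours at 37°C. S. mutans tolerates acid, but grows more slowly near pH 5, and membrane damage makes it harder to maintain its internal pH. A turbid nisin-free well wouldn't exclude this, and the MBC would be affected too. Equal effects from D and L mixtures also fit, because they acidify identically.

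I could therefore conclude only that nisin works better in the supplemented, unadjusted broth. Acidification is the likeliest explanation, and a specific amino acid effect would remain unproven.

I'd measure the pH after dissolving the amino acids, return it to the control value with NaOH before filtering, and ideally buffer all arms equally with MOPS. I'd also test nisin in plain broth brought to the unadjusted mixture's pH with HCl. If HCl reproduces the shift and neutralization removes it, pH explains the result. If the shift survives at matched pH, the amino acids are contributing.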